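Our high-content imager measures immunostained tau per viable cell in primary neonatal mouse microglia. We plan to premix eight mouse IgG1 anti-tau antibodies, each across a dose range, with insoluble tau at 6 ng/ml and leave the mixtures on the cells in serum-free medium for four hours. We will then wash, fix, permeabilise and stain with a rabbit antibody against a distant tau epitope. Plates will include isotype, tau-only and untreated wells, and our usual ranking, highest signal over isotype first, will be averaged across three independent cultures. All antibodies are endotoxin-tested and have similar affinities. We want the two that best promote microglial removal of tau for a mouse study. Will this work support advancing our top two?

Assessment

The tau visible in a microglial cell at four hours is what it has taken up, minus what it has digested or released. Ranking by brightness suits indigestible cargo such as beads, or a label that outlasts its carrier. Here the signal is a protein epitope, which disappears when the desired removal succeeds.

Could digestion matter this quickly? Engulfed material reaches lysosomes within about an hour, and 6 ng/ml is a small load, so I cannot assume that degradation is saturated, even though aggregates resist it somewhat. Suppose one antibody delivers 100 units and the cells destroy 80, while another delivers 60 and they destroy 10. The second scores 50 against 20 and wins, despite causing an eighth as much destruction. Shared isotype and similar affinity make such differences less likely, but epitope and complex size can still alter routing and protease access. Averaging three cultures would preserve that bias.

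Competition with the detection antibody worries me less, because its epitope is distant and the rabbit antibody can be distinguished from mouse IgG. Nonspecific activation is reasonably covered by endotoxin testing and isotype wells. Serum-free medium omits serum complement, but mouse IgG1 activates that poorly anyway and can still engage microglial Fc receptors.

That leaves the ambiguity of a bright cell, which could be eating well or digesting badly. Separating the two requires following the tau after uptake has stopped.

I would not advance the top two on this ranking alone. I am confident that it cannot distinguish removal from accumulation, though less sure how far the order would change. I would load the cells briefly, wash, and measure tau immediately and over the following day, with two precautions. Run matched wells with lysosomal inhibitors throughout, to reveal uptake and confirm that loss reflects digestion, and assay the medium so that released tau is not counted as destroyed. Then advance the two antibodies that drive the most degradation.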